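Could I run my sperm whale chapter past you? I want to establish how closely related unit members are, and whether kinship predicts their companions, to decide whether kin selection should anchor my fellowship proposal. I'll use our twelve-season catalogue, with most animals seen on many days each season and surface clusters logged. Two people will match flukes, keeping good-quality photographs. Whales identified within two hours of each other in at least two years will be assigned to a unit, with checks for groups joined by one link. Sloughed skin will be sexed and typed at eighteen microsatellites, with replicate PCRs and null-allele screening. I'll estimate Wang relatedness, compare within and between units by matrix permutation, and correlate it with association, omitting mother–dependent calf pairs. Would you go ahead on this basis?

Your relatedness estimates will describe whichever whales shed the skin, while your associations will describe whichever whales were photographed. Both are then analysed by unit, so does one list hold for twelve seasons? Your links accumulate and never expire. Gradually merging units, or matrilines often apart, could be joined by many links and pass your single-link check. You would see modest relatedness within units and perhaps a strong preference for kin. You might read that as whales choosing relatives inside one stable group, when it reflects separate families pooled by the rule.

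Before fixing the list, I would calculate daily half-weight indices and modularity within each unit for each year, treating values above about 0.3 as suggesting subdivision. Keep originally distinct units separate and record any merger, then run the kinship tests with subsets pooled and split before committing the proposal.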